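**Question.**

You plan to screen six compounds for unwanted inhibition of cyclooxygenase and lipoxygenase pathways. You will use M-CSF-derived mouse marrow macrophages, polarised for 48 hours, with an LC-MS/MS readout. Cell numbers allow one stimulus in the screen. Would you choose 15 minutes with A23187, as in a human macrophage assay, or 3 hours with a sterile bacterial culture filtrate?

**Model answer.** The first option assumes that a stimulus keeps its effectiveness in a new preparation. Yet systems need different amounts of driving, and an underdriven one shows almost nothing. Pressure gradients that suppress contractions in short rat lymph vessel segments usually leave long ones unchanged, probably because the flow shears their walls too gently.

Here, poorly driven control wells would leave minor products near the detection limit. No compound could visibly lower them, so a real inhibitor might pass as clean.

I would choose the filtrate, specifically sterile-filtered *Staphylococcus aureus*-conditioned medium. In these macrophages it can give substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products than 2.5 µM ionophore, though whether the stimulus or the longer exposure is responsible is unknown. I would use a single batch at 1% v/v for 3 hours at 37 °C, with uninoculated broth as vehicle. Not every laboratory finds this advantage, so before screening I would compare both stimuli without compounds and confirm that each product class rises clearly above vehicle.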